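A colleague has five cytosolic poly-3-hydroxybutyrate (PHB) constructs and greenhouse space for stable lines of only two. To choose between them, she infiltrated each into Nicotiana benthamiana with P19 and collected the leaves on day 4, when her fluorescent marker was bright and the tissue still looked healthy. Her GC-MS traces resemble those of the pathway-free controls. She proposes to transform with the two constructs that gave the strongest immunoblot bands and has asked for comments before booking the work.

The choice should wait, because day 4 is too early to judge these constructs. Cytosolic PHB builds up slowly and can be undetectable at days 3–5, just when reporters are brightest. Her traces could come from five working pathways, and band strength does not measure polymer. Although PHB can harm plants, harvesting early to spare the leaves can leave nothing to compare.

She should repeat the experiment with a second infiltration on day 5 and a harvest on day 13.

On day 0, she should bring the pathway and P19 strains to the same OD600, either 0.5 or 1.0, and mix them equally. The mixtures go into mature leaves of four- to five-week-old plants, with about ten biological replicates per construct and pathway-free controls. She should mark every patch and treat it again on day 5, controls included, with an identical mixture from fresh cultures. On day 13, she should note any damage, then weigh and freeze about 100 mg per sample.

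The ground tissue needs one methanol wash and two ethanol washes, each for an hour at 55°C. It is then heated for four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. After adding 4 mL of 0.9 M sodium chloride, she should silylate some of the lower phase and measure the ratio of m/z 189 to m/z 203 by GC-MS, calibrated against pure PHB.

Once her reference construct exceeds both the controls and the quantification limit, she can rank the five and choose two. A blank day 13 blot should disqualify none of them, since polymer can remain after the enzymes become undetectable.

This timing is workable but is not a proven optimum. The separate contributions of the second dose and the wait are unknown, so she should keep both unless she tests them.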